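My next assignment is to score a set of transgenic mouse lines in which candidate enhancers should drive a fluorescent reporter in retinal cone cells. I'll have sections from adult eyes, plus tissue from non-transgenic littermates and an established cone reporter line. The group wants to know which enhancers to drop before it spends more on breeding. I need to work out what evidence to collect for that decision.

A section without fluorescence won't tell me whether it contains normal cones. I know that young adult flies carrying synthetic Kenyon cell enhancers can lack both the reporter and the marker for those cells. If anything similar occurs in these mice, dropping every dark line would mean rejecting enhancers on too little evidence.

An extra antibody costs little, so I'll co-stain each negative line for cone arrestin and add a nuclear dye. Littermate and established reporter sections will go through the same batch. I'll examine the full photoreceptor layer in matched retinal regions, and repeat the run if the controls stain poorly.

Normal cones without reporter will let me record no detectable activity in the adult. Where both signals are missing, I'll confirm the marker's absence with fresh sections and then record the line as inconclusive. If its cones have been lost or altered, the enhancer could still be functional, whereas if I've merely missed the marker, it could really be inactive.

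I'll request an outcross or another founder only after confirming a missing marker, and recommend dropping only the enhancers that stay dark in cones I can identify.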